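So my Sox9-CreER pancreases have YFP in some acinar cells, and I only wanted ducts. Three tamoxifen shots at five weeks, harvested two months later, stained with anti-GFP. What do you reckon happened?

Most likely the tamoxifen labeled some acinar cells directly. Sox9-CreER can recombine in acini, particularly at high doses in young mice, and two months of growth can turn single cells into small clusters. Try one injection of about 50 mg/kg at eight to ten weeks, accepting fewer labeled ducts.

Next is tamoxifen-independent recombination, which is known with this driver. Embryonic Sox9 progenitors make acini, so early leak leaves larger patches, sometimes including islet cells. Lowering the dose won't help there, so keep the driver hemizygous and measure the background.

Staining artifact is third, since acini autofluoresce and bind antibodies nonspecifically. Real YFP fills the cell, including the nucleus, whereas background tends to be granular and appears in other channels. Titrating the antibody and using a far-red secondary should help.

Check your existing slides first, alongside a stained Cre-negative section. Then compare oil-only littermates with induced mice harvested one week and two months after dosing. Signal in Cre-negative tissue means background, signal with oil alone means leak, and acinar label appearing within a week points to direct recombination. Only a continued rise above the oil controls would suggest ducts making acini, which is unlikely in healthy pancreas.

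If you can't get it clean enough, Hnf1b-CreER is the usual alternative, though it labels ducts less efficiently.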